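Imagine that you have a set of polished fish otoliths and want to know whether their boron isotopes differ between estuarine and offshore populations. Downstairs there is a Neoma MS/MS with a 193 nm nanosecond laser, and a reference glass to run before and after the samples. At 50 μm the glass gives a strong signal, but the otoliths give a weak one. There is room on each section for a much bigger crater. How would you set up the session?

Most of us would open up the beam on the otoliths and leave the glass alone. If we worried at all, we would expect extra plasma loading to lower δ11B, as it does on older machines. On this one, the value goes up. Coarser aerosol might be responsible, but that idea is untested.

So begin by letting your lowest-boron otolith set the diameter. You want around 40 mV of 11B on 10^11 Ω amplifiers for precision better than 1‰, and that takes roughly 10 μg/g boron. A sensible starting range is 50–80 μm at 4.5 J/cm² and 12 Hz.

The second step matters most. Give the glass the same diameter, within 10 μm, and the same fluence, repetition rate and mode. Whenever you widen one beam, widen the other and recheck accuracy. Should you compensate for carbonate ablating faster? You should not. Equal diameters work best even when a sample ablates about twice as fast as glass.

Third, find out how your own system behaves. Fix the glass beam and measure a homogeneous carbonate three times each at smaller, equal and larger diameters, on a day when you can resolve shifts below 1‰. The bias is δ11B at each diameter minus δ11B at the matched diameter. Plot it against the area ratio, which is the square of sample diameter over glass diameter. Expect a plateau below one and a rise beyond it. Repeat with shallow transects. If the rise persists, down-hole fractionation is an unlikely cause.

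Fourth, test accuracy separately with secondary standards spanning your textures and B/Ca ratios. Measured minus accepted values should sit within combined uncertainty, without trends against signal or B/Ca.

Fifth, clean the skimmer cone between sessions, since deposits add their own bias.

Remember that the evidence for this rise is thin, and its slope varies with material and mode. Your plot is no universal correction. With another laser, tuning or spectrometer, especially one lacking a pre-cell filter, establish both sign and size afresh.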